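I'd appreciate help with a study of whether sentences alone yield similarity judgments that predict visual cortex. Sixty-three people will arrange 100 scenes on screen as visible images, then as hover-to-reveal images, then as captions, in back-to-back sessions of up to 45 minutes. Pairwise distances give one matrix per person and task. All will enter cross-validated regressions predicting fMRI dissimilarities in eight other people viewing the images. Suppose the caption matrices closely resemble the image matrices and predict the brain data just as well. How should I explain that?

Let's follow one participant through the visit. We show her 100 scenes and she spends up to 45 minutes deciding which belong together. She then arranges them again, and because they are hidden until she hovers, she practises holding them in memory. Straight afterwards she reads a caption describing one of those scenes. She is likely to recall the picture, along with the group she has twice put it in. By the time we measure her response to sentences, she is no longer someone who knows only the sentences.

Could that carry-over be large enough to matter? People remember pictures very well, 100 is a modest set, and a caption is an excellent retrieval cue. She needn't recall exact screen positions, because reusing her main clusters would reproduce much of the distance matrix. She is probably tired too, which makes reusing a solution more attractive. Everyone follows the same order, so averaging over 63 people preserves the effect.

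We might hope that the eight separate fMRI participants and cross-validation protect us. They guard against overfitting, but any image-derived structure carried into the caption matrices will generalise to other brains viewing those images, just as the image matrices do.

Captions do convey objects, actions and settings, which are relevant to higher visual cortex, so sentences alone may well predict part of the response. However, both that explanation and memory predict the result you describe, and these data cannot apportion them.

So we can report that caption arrangements made after viewing the images predict the brain data as well as image arrangements, with carry-over probably inflating the match. We can't yet credit sentences alone. For that, we need people who have never seen the images to arrange the captions, either in a separate group or as their first task. If their matrices predict the fMRI data equally well, the claim is supported, and any shortfall estimates what prior exposure added.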